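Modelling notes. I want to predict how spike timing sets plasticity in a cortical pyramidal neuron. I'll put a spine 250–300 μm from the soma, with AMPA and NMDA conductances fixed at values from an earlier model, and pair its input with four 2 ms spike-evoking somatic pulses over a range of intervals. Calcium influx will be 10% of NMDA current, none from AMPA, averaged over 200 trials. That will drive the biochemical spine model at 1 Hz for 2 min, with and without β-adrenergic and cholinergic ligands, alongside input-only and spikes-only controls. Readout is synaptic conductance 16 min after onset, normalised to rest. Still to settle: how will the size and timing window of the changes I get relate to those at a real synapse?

Let's follow the calcium. It starts at NMDA receptors, whose borrowed conductance scales every transient. Downstream, buffers and pumps take their share, and the remainder drives competing, steeply nonlinear kinase and phosphatase pathways. If we draw calcium against spike interval, our plasticity window is roughly where that hill crosses a threshold. Raising the hill widens the window, while lowering it can erase potentiation or leave depression. A change of tens of percent could matter near threshold, and real spines plausibly differ severalfold. Normalising to rest and running unpaired controls won't cancel that.

Next we convert current to calcium. Ten percent is reasonable at negative voltages, but net NMDA current vanishes near 0 mV while calcium still enters. We therefore lose some influx during the backpropagating spikes, and we also leave out entry through voltage-gated channels. Attenuation at 250–300 μm limits the first error, but both depend on timing, so they can reshape our hill.

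Then we average 200 trials, leaving the fluctuations behind. If release is stochastic, a real spine sees failures and full-sized events, whereas our cascade sees 120 identical, intermediate ones. Slow steps smooth some of this, but calmodulin responds cooperatively to each peak, so the difference can matter near the window's edges. Whatever survives these steps becomes receptor phosphorylation, trafficking and our conductance at 16 minutes.

We should therefore expect a timing- and ligand-dependent curve whose size, width and possibly sign are conditional on the assumed calcium input, especially the NMDA conductance. There is no fixed conversion to a real synapse, and we can't tell the direction of the mismatch without calibration. We should rerun at half and twice the conductance, constrain it with spine calcium measurements or NMDA/AMPA ratios, and compare against a separate calcium flux equation and unaveraged trials. Only features that survive should be offered as predictions of real early plasticity.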